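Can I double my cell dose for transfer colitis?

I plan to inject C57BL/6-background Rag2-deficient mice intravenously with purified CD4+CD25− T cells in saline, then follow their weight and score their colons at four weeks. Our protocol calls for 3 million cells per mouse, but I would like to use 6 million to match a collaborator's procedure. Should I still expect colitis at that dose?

Best answer: Yes, 6 million of those cells will cause colitis.

There is a version of this model in which doubling backfires. With CD25-depleted whole splenocytes, 20 million cells make these hosts severely ill, while 40 million leave the colon normal. That protection needs three things at once: a large conventional CD4 pool, B cells, and the CD25−Foxp3+ regulatory cells that slip through depletion.

You are injecting purified CD4 cells by themselves. Your T cell number is high enough, and you may carry over a few regulatory cells, but you aren't supplying a B cell population and Rag2-deficient mice cannot make one. You therefore have no need for an extra dose comparison.

Do your routine purity stain, count viable cells, and give 6 million per mouse by tail vein. Weigh and inspect the animals frequently, with humane endpoints agreed beforehand. Have the colon sections scored blind as usual, since a mouse can gain weight despite substantial inflammation. Go ahead and match your collaborator's dose.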